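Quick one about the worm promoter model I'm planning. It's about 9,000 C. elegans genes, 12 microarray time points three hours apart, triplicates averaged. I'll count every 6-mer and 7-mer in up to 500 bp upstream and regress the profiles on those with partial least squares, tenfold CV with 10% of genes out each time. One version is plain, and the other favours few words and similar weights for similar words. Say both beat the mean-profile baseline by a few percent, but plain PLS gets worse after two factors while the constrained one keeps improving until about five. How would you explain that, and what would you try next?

Plain PLS is most likely overfitting sooner, while the constraints let you extract weaker real signal. You have roughly 20,000 sparse word counts for 9,000 genes, so after the strongest two temporal patterns, unconstrained factors mostly fit noise. Sparsity drops uninformative words, and similarity pools evidence across variants of one binding site. A gain of a few percent is reasonable, since word counts ignore position, distal elements and mRNA stability.

Next, I'd test each constraint separately, using nested cross-validation to choose penalties and factor number. Then cluster each factor's top words into motifs, compare them with known sites and the factor's time course, and mutate the best candidates in promoter reporters.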